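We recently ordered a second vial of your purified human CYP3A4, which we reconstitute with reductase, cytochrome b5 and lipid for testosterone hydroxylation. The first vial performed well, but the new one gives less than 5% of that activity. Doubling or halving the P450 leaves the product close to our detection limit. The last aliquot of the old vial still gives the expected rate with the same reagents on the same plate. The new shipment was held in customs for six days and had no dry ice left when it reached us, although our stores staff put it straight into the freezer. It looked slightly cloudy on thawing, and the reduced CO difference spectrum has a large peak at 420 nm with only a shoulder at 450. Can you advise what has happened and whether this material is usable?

The enzyme has almost certainly denatured after thawing in transit, and this vial is not usable. The 420 nm peak shows that most has become inactive P420, while the cloudiness suggests aggregation. Your old aliquot rules out the assay reagents.

There is no reliable way to reverse this, and even the residual P450 would give untrustworthy rates. Please request a replacement, sending the lot number, tracking record, spectrum and activity comparison. Ask for dry ice replenishment and customs paperwork submitted in advance.

When it arrives, thaw it on ice, check for a dominant 450 nm peak and store single-use aliquots at −80 °C. Dose by spectral P450 content, using 91 per mM per cm for 450 minus 490 nm, and save any remaining old enzyme as your control.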